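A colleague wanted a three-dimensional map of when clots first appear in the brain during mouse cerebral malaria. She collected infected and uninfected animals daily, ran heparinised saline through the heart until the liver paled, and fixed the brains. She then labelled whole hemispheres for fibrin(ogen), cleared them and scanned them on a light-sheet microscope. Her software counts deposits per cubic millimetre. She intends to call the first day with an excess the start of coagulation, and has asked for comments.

Her map can show where lodged thrombi accumulate, but it is likely to put the start too late. Scanning a whole hemisphere cannot recover material that left with the saline. The first coagula are mobile and short-lived, and heparin inhibits their formation. Her controls offer no warning, since an infected brain rinsed of loose coagula can look just like a healthy one.

The essential revision is a measurement made without perfusion. She should examine living, heparin-free mice on the earliest days, with uninfected animals alongside. Each receives 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours ahead, plus intraperitoneal 2% Evans blue at 4 mL/kg as a plasma marker. Under anaesthesia, she should thin the skull with cooling pauses and irrigation, then acquire two-photon stacks at four to six sites and recordings lasting 15–45 minutes. Soluble fibrinogen looks dim and aggregates look bright. Moving coagula, fixed occlusions and dark, flowless segments that might hide unlabelled clots each need their own tally. Perfusing and staining those brains afterwards will show whether her usual preparation misses a stage.

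Two-photon imaging reaches only superficial cortex. For deeper tissue, or if no instrument is available, she should pilot sections from unperfused animals at each time point. After decapitation under deep anaesthesia, the brain is quickly removed, halved, fixed in cold 4% paraformaldehyde for about 24 hours and cryoprotected. Fibrinogen antibodies will also label plasma, so only discrete aggregates with fibrin-specific or platelet staining should count. Uninfected, unperfused brains fixed after an equal delay supply the threshold and account for clotting after death.

Each preparation needs its own control comparison, with one value per mouse. She should give separate dates for first coagula and for deposits that survive flushing, adding earlier days if the first is positive. Washout remains an inference from sparse evidence, but an early excess confined to unperfused preparations would support it.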